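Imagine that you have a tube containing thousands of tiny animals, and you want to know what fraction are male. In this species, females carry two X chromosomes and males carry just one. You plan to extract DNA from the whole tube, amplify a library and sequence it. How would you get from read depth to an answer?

On paper, you divide X depth by autosomal depth, call that R, and take 2(1 − R). Females should give 1 and males a half.

But females don't always oblige. *Strongyloides ratti* infective larvae are XX, every one, and in PCR-amplified Illumina libraries their ratio is roughly 0.7. Our formula finds 60% males where there are none. Depth varies with GC content in those libraries, and the X is about two percentage points poorer in GC, so that is probably why. Don't memorise 0.7 as a constant, though. It stands on one dataset, different labs get different answers, and we don't know how far it extends to pools or other species.

So here is the step that matters most. Sequence known females of the same life stage, by your own protocol, and call their ratio b. Do it even with PCR-free libraries, and even if your chromosomes have similar GC content.

Next, compare their X and autosomes within bins of equal GC. If a deficit disappears there, try b as your baseline, with GC correction as an alternative. If it stays, review your mapping and still work from b.

The male fraction then becomes 2(1 − R/b). That algebra holds whatever the cause, provided both sexes share the bias and each animal contributes equal DNA. How accurate it is at the bench remains to be seen.

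What if you can't get females? Look at how autosomal depth changes with GC, and try predicting b from autosomal windows that match the X. That is unproven, and any deficit unrelated to GC will still count as males. With only summary depths, you can tentatively borrow a female value from the same species and a similar protocol, though it may not transfer.

Whenever you do have females, let them decide. If they sit near 1, keep the original formula, and if they sit below it, try their ratio as your baseline.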